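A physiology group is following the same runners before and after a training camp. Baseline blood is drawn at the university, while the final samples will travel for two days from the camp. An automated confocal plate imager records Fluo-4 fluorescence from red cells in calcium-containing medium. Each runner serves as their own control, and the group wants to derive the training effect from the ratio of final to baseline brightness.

Collect both samples into properly filled citrate-phosphate-dextrose-adenine (CPDA) tubes and hold them at 4°C, unfrozen, for matching times. The reason follows from the signal.

Write a reading as F = B × D, where B is fresh brightness and D is the storage factor. Then:

F(final)/F(baseline) = [B(final)/B(baseline)] × [D(final)/D(baseline)].

Pairing therefore isolates training only if the storage factors match. Warm heparin or EDTA pushes D above 1, because cells lose fuel and become leaky. Chelation itself barely changes brightness once calcium is restored. Cold slows fuel use and CPDA supplies glucose, keeping D near 1 for roughly three days.

That behavior is not consistent across laboratories, so measure D yourself as stored/fresh for each donor at 24, 48 and 72 hours, with intermittent shaking. Require D − 1 to be small beside the anticipated fractional change, or image on site.

Finally, ship healthy control blood alongside, check hemolysis, wash and load with glucose and calcium, and read at a fixed time after the signal plateaus.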